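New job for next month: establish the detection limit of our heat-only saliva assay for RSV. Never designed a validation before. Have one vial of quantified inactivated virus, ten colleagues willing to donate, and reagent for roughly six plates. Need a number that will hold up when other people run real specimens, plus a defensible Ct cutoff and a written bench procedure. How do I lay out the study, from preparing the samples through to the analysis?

Aim for the lowest concentration detected 95% of the time, spiking before heating so the number covers the whole process. With consent, screen donors for RSV and keep the negatives separate, since pooling hides inhibitory salivas. Freeze the virus in single-use aliquots.

Draft the procedure first, fixing collection, storage, heating, volumes, threshold, controls (including RNase P, which can pass despite viral signal loss) and repeat rules. After heating and any mixing, let tubes settle at least five minutes and pipette from the top, as resuspended particulates can delay Ct. This may not help every assay, so check it.

Use plate one for tenfold dilutions in triplicate and to compare each donor's spiked saliva mixed and settled, then finalise the procedure. On plates two to four, run six twofold levels around the dropout point, totalling 20 separately heated replicates each, plus negatives, across donors, days and operators. Estimate copies/mL with a confidence interval by probit regression.

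Confirm on plate five, requiring 19/20 positives, and spike fresh individual salivas on six. If either fails, retest higher.

Set the cutoff just beyond your latest credible low positives, checking negatives stay clear. Verify with clinical specimens, since inactivated virus can behave differently.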